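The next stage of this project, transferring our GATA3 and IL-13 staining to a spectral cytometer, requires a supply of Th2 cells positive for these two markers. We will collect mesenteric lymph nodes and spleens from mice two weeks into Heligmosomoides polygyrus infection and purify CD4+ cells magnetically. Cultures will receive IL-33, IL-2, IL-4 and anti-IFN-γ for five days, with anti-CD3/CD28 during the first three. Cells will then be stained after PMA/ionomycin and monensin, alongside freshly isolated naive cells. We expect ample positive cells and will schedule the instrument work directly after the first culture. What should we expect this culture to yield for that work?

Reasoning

The instrument work needs enough live cells carrying both markers to give clear positive signals, so purity matters little. Two weeks into Heligmosomoides polygyrus infection, the mesenteric nodes contain a strong Th2 response. The spleen dilutes these cells with uncommitted ones, but receptor stimulation with IL-4 and anti-IFN-γ drives those toward Th2 as well.

The first doubt is whether the Th2 cells will prosper in culture. Total CD4 purification brings along regulatory T cells, some of which express GATA3 and respond to IL-33 and IL-2. However, strong costimulation and added IL-2 largely overcome their suppression, and a takeover within five days is unlikely. The parasite also secretes inhibitors of IL-33 signalling, but the worms remain in the intestine, and washed cells should carry little of this material. Some activated effectors may die on restimulation, although the survivors and newly polarised cells should more than replace them.

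The next step is from Th2 identity to detectable staining. Two days without anti-CD3/CD28 provide a rest, and PMA/ionomycin bypasses the receptor, so poor responsiveness is a small risk. IL-33 favours IL-13 production, and monensin retains enough cytokine for detection. GATA3 requires a fixation and permeabilisation buffer suited to nuclear proteins, which the established stain presumably includes. Naive CD4 cells express some GATA3, so they will be a low reference for that marker while being essentially negative for IL-13.

The culture will very probably yield many GATA3-high cells, with a substantial subset also positive for IL-13. The exact fraction cannot be predicted, but it should be ample for transferring the stain, and scheduling the instrument directly after the first culture is reasonable.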